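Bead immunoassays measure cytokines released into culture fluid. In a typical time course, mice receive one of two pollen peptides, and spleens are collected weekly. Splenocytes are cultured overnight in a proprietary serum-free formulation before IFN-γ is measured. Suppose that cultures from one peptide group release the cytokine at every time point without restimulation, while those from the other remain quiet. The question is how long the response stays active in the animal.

The culture medium may be supplying the stimulus. One immunogen can prime cells against an ingredient that other groups ignore, so quiet neighboring cultures offer no assurance. Split every animal's cells between the proprietary formulation and base RPMI lacking serum, albumin and serum replacements, which is adequate for 24 hours. Test each without peptide, with irrelevant peptide and with the immunizing peptide. If unprompted secretion disappears only in RPMI while the peptide-induced increase remains, report it as medium-dependent and run the whole time course in RPMI. Draw conclusions about duration only after this comparison.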